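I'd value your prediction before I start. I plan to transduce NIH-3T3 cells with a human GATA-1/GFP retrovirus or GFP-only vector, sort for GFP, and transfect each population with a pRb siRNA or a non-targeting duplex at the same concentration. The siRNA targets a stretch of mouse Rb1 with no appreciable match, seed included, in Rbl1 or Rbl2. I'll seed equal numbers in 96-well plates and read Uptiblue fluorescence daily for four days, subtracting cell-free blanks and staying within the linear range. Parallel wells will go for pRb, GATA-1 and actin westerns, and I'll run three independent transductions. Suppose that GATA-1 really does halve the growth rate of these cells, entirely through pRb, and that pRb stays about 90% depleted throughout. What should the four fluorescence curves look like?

With a pRb knockdown, my first thought is p107, which can cover for some of pRb's functions. Could its level change? Direct silencing is unlikely, since your duplex has no match in Rbl1, even in the seed. It might rise somewhat because Rbl1 is an E2F target, but that would follow from pRb loss in both knockdown populations. And if GATA-1 acts entirely through pRb, extra p107 gives it no alternative route, so my prediction stands.

I'd expect three curves close together and one clearly lower, all starting from about the same signal. GFP-only cells with the control duplex should rise roughly exponentially. GFP-only cells with pRb siRNA should match them or run slightly ahead. GATA-1 cells with the control duplex should have half the slope on a log plot. Assuming a doubling time of roughly one day, that means about a fourfold rise over four days against sixteenfold, provided the wells stay subconfluent.

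GATA-1 cells with pRb siRNA should climb alongside the GFP-only knockdown cells, with at most a small lag from the remaining pRb.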